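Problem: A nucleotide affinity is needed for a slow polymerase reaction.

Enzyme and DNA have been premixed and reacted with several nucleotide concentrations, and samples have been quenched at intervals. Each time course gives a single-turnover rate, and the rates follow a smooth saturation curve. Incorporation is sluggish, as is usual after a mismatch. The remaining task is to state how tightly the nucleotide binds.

Measure binding independently before calling the midpoint, K½, an affinity. Even when release far outpaces chemistry, K½ can exceed the net Kd severalfold, sometimes about tenfold. A second, weakly bound nucleotide may accelerate incorporation without visibly distorting the hyperbola.

1. Choose a conformational reporter, such as a fingers-domain fluorophore, that preserves activity and fidelity. Block chemistry with a dideoxy primer, keeping DNA in excess over enzyme. Nonhydrolyzable nucleotides can be poor substitutes.

2. Titrate nucleotide at equilibrium, beginning far below K½. Correct for dilution and inner-filter absorption, fit the net Kd, and compare it with K½. This is the central check.

3. Follow binding by stopped-flow from tens of micromolar to several millimolar nucleotide, [N], at constant free magnesium. Fit kobs = kclose[N]/(Kground + [N]) + kopen, where Kground describes binding before closure, and kclose and kopen are the closing and opening rate constants.

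4. Measure release by trapping free nucleotide with excess unlabelled enzyme on extendable DNA. The rate should match kopen, and Kground/(1 + kclose/kopen) should match the titration.

5. Repeat the stopped-flow series with a normal primer, following the reaction to completion, and collect matching quench data. The missing 3′-OH could itself explain part of a gap.

6. Fit all raw data globally by numerical integration, sharing constants between primers only where justified. Extra equilibrated conformations cannot alone explain a gap. If simpler models fail, test a nucleotide-activated branch, and check every parameter with confidence contours.

7. Calculate the fraction of product formed through that branch. It may matter mainly above physiological concentrations.

Report Kground, net Kd and K½ separately, naming the primer. If you have only quench data, report K½ as Km. This may be necessary for incorrect incoming nucleotides, which often give no usable fluorescence signal. The evidence covers one polymerase and one mismatch, and the second site is inferred from fitting, so let your own comparison decide.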